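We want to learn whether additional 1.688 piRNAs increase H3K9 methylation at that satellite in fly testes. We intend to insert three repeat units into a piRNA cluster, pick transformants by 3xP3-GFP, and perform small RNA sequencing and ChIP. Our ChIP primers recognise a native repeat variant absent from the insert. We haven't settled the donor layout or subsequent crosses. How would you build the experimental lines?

Most people would fear confusing inserted and native repeats in the ChIP, but your primers separate them.

I would look instead at the regulatory DNA travelling with the insert. A promoter built for strong expression in euchromatin may, inside a cluster, change which machinery receives the transcripts. The resulting RNAs could be readily sequenced and still never act on a target. With 3xP3 next to your repeats, unchanged methylation might then persuade you, wrongly, that piRNA supply isn't limiting.

A retained marker can suppress an insert's phenotype while its small RNAs remain overexpressed. That knowledge comes from one drive construct, so for chromatin it is a possibility to check.

Build the donor with loxP sites bracketing GFP alone. Validate the insertion, cross to Cre, collect GFP-negative chromosomes, and outcross the recombinase. PCR should show the repeats intact and the marker absent. Run sequencing and ChIP on this line, its marked precursor and the parent in a matched background, and judge by the marker-free result. Then test whether raising the RNAs from the native satellite agrees. Kipferl loss can raise them in ovaries, but treat it as support only when replicated sequencing shows that it does so in testes of your ChIP genotype.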